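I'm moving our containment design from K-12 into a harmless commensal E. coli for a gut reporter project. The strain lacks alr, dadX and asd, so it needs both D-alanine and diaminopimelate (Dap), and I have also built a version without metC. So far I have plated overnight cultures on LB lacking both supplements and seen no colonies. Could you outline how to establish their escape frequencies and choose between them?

Your most important addition is a medium that keeps weak-walled escapees alive. LB alone can flatter both a strain's containment and the benefit of another deletion.

1. Autoclave one bottle of 75 g/L brain-heart infusion with 20 g/L agar and another of 200 g/L sucrose with 10 mM magnesium sulfate. Blend them one to one, and prepare LB alongside.

2. Pour each medium with both supplements, either alone, and neither, using 200 µg/mL D-alanine and 50 µg/mL Dap. Omitting only both together hides failure of one safeguard, and a new background or metC deletion can raise Dap escape.

3. Put identical washed samples from independent cultures of both strains on every plate type. Follow them at 37°C until counts stabilize, then restreak on the same selective agar so fragile escapees survive confirmation.

4. Calculate confirmed escapees per viable cell and strain ratios, with confidence intervals, for each condition. For blanks, the 95% upper bound is three divided by cells plated. Make claims from the medium showing more escape.

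Test gut persistence separately before choosing. Methionine in rich media represses metC, so its deletion could help even if the plates show no difference.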